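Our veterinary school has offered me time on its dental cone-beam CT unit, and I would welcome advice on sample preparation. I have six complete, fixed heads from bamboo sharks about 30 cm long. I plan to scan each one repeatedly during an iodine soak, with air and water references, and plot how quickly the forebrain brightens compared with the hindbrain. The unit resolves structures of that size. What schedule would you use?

Add one step between your baseline scan and the soak, which is to excise both lenses. Dental units also produce a broad X-ray spectrum. As the lenses load with iodine they harden it, potentially depressing nearby readings and making uptake look slower. Your references cannot cancel such a localised effect.

1. Open each moistened eye with a short cut along the corneal border.
2. Free the lens from its suspensory ligament and accommodatory muscle, then withdraw it without straining the eye. Preserve the eye cups and closed braincase.
3. Soak each head in 300 mL of stirred, room-temperature aqueous 1% iodine and 2% potassium iodide (w/v).
4. Refresh the bath and scan at constant settings every second day, initially for ten days.
5. Apply HU = 1000 × (g − g_water)/(g_water − g_air) to the grey values, register to baseline, and sample outside the ventricles.

Support for this precaution is still preliminary, so inspect the orbits at every time point. Position heads consistently, and remember that myelination also influences regional brightness.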